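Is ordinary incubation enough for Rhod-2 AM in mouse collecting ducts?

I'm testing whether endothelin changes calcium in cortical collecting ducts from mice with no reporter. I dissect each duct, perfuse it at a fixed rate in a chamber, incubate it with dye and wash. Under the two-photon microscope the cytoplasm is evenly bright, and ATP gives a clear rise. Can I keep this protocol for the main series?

Yes, keep it. Collecting ducts are hard to label in the intact kidney, where dye injected under the capsule loads proximal tubules and largely misses the ducts, even with export inhibited. That situation calls for micropuncture into a tubule or the interstitium.

Your ducts are dissected out, so the dye has direct access, and isolated perfused ducts load efficiently. Your bright cytoplasm and ATP response agree with that. Carry on incubating, hold perfusion steady because flow affects calcium, and compare the change from baseline with vehicle in the normal way.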